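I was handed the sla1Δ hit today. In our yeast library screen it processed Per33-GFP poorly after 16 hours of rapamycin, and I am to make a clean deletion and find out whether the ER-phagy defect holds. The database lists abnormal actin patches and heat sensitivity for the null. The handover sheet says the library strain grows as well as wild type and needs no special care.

That is healthier than I would predict. Repeated passaging may have selected a suppressor, which my deletion will lack. Sla1 works with End3, and fresh end3Δ cells die extensively during overnight rapamycin, so I should budget for a sick strain. Bigger flasks would only give me more dying cells with uninterpretable cleavage.

I am reasoning by analogy, so I need two checks. I will spot parent, library and new strains at 25 and 37 °C, looking for sensitivity that only the new ones show. I will also count dead cells at three and 16 hours of treatment. Good survival would let me keep the overnight blot.

I will start an Sla1 degron now in case survival is poor. It gets 250 µM auxin for 90 minutes, a blot for depletion, then 200 ng/mL rapamycin. Depletion might kill by morning too, so I will image at zero and three hours and score the percentage of Atg11 puncta with Atg40. I am looking for a weaker rise than the roughly threefold expected with vehicle or auxin-treated untagged cells.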